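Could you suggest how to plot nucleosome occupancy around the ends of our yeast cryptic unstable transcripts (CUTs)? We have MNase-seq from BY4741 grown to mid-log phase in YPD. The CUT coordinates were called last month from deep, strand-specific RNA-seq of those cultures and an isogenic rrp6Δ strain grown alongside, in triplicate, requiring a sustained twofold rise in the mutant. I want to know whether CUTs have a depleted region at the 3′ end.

You can average over your whole list. Such averages become risky when a catalogue is inherited from a less sensitive platform or different conditions, because entries that do not accumulate without Rrp6 can contribute a feature that real CUTs lack. Your entries were selected for that accumulation, using sensitive, replicated data from the same strain and cultures. Retesting would only repeat the selection.

Normalise the MNase coverage for library size and orient every CUT by strand. Extract unscaled 500 bp windows centred on the starts and, separately, on the ends. Average occupancy at each position, check that the replicates agree, and draw the same curves for protein-coding genes and stable noncoding transcripts.

If a 3′ dip appears, read it as a feature of your CUT set, and make the usual checks for neighbouring promoters and MNase sequence preference. If the curve is flat, report that there is no well-defined 3′ depleted region. CUT termination is heterogeneous and can blur a real dip, so compare your boundaries with independently mapped ends where you can.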